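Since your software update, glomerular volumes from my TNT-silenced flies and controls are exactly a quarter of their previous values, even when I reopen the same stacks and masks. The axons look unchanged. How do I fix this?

An exact factor of four in both groups points to voxel calibration. Most likely the X and Y pixel sizes are each being read at half their old value. Alternatively, the Z step is a quarter of what it was, or masks drawn on images downsampled twofold are getting the full-resolution pixel size.

I can't see your installation or what the update changed, so compare one stack's and its mask's voxel dimensions with the original acquisition metadata. Correct any mismatch without resampling, then remeasure. Voxel count multiplied by the true voxel volume gives an independent check in Fiji, which matters because the old values could be the wrong ones.

If calibration is right but the output isn't, roll back and send the developer that example. Uniform scaling leaves your fold changes and P values intact, provided you don't mix versions.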